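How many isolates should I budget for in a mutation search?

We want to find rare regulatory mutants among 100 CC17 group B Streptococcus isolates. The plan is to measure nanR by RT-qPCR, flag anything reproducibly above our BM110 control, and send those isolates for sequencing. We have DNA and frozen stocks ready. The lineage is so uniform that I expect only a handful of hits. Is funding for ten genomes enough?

That rule could flag about 90 perfectly ordinary isolates. Some 91% of CC17 isolates possess SagCOH1II, a restriction-modification system whose methylation turns nanR up. It is also a barrier to transformation. BM110 owes its easy handling to lacking this system, and its nanR output matches that of a deletion mutant. Your control is the outlier.

Fix the baseline before you budget:

1. Screen the collection for the system by PCR.
2. Verify activity with a digest that its methylation blocks. Protected DNA indicates an active carrier.
3. Choose a carrier control with the recognition motif upstream of nanR, and run cDNA dilutions of it alongside BM110 to establish the gap and working range.
4. Put both on every plate, and group normalized results by carriage, with each isolate as one observation.
5. Sequence isolates that reproducibly depart from their own group.

Little is known about naturally negative CC17 strains, so check that yours fall near BM110. Prevalence cannot predict the number of real mutants, so finalize the sequencing order after this screen.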